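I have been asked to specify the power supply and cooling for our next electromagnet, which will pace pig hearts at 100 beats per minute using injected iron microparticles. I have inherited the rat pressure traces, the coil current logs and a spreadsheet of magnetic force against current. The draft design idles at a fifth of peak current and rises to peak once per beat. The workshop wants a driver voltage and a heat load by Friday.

Both numbers depend on the waveform, so I first need one that will pace. The draft probably won't. Idling keeps the iron pinned, and excitation appears to require that it slacken and then hit the wall. My force spreadsheet cannot tell pressing from striking. I will design for no field during most of the cycle and tolerate losing some particles.

The period is 600 ms, so I'll take 50 ms on and 550 ms at zero, starting at twice the collection current. That calls for a low-coercivity core and a driver that pulls the current all the way down. For 20 ms edges, I need roughly inductance × peak current / 0.02 s in volts, plus the resistive drop.

Mean pacing heat is about peak current squared × resistance × 50/600. I must also budget for steady collection throughout injection and for 30–60 seconds more.

The evidence for full release is slim, so before ordering I'll sort our rat logs by baseline and off-time and count the synchronized pressure beats in each group.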